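An immunologist would naturally expect an antibody against the lipid 9-O-acetyl-GD3 to leave a protein blot blank. Yet pre-B leukaemia extracts give many bands, probably because proteins carry similar sugars. Their delicate acetylated sugars withstand both electrophoresis and transfer.

A coral biologist might likewise dismiss viability dyes after formalin. But symbiotic algae fixed alive reportedly still exclude trypan blue, for unknown reasons, while those already dead turn blue. Each test needs just one feature to outlast the processing.

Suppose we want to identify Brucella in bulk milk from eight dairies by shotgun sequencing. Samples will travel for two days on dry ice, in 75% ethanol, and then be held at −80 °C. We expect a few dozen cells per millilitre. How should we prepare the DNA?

Here too, harsh handling precedes the measurement and invites us to discard an option untested. Ethanol corresponds to the blotting or formalin, and the feature in doubt is bacterial DNA's protection during host lysis and nuclease digestion. Assuming it lost leaves total extraction, typically over 95% cow reads, and possible false negatives.

Brucella actually remains detectable after ethanol storage and host depletion at about 20–30 cells/mL. The reason is unknown and the evidence narrow, so start with depletion and verify it.

1. Pellet 4 mL of preserved mixture at 16,000 × g, drain thoroughly, and resuspend in 200 µL PBS.
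2. Complete HostZERO depletion before bead beating.
3. Sequence kit blanks, since reagent DNA can mimic Pseudomonadaceae enrichment.
4. Test milk spiked before preservation with and without depletion. Keep depletion if target reads per million rise and clearly exceed those in unspiked milk.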